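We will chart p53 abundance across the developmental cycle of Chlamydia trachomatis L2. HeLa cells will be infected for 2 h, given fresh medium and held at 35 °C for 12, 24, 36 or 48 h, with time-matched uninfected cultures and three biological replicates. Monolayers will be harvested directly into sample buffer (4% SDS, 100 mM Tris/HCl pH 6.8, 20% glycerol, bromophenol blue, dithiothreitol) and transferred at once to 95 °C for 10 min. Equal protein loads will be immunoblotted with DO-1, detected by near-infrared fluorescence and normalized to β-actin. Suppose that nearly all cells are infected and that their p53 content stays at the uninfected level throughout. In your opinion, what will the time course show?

The step that most affects this experiment is the harvest. Chlamydia produces the protease CPAF, which accumulates from the middle of the cycle and remains active in mild detergent lysates, even with ordinary protease inhibitor cocktails. If it digested p53 after lysis, the blot would show a progressive loss from about 24 h onward that resembled degradation in living cells.

For that to happen, CPAF would need time in the extract while still folded. Here, the monolayers go directly into 4% SDS with reducing agent and are transferred at once to 95 °C for ten minutes. There is no trypsinization, pelleting or incubation in a mild buffer. The SDS begins denaturing proteins on contact and the heat completes the process, leaving too little opportunity for appreciable digestion. The blot should therefore reflect the p53 present at harvest.

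The quantification also suits the question. Bacterial protein makes up a growing share of the lysate late in infection, so equal total loads may contain somewhat less host material, but this lowers p53 and β-actin together and cancels in their ratio. Time-matched controls account for changes due to confluence, medium age and incubation at 35 °C. HeLa cells keep p53 low through HPV E6, so the band will be modest, but DO-1 can detect it, and near-infrared fluorescence provides a broad linear range. With nearly all cells infected, the signal will represent the infected population.

The time course should show an intact band at about 53 kDa with similar actin-normalized intensity in infected and uninfected cultures at 12, 24, 36 and 48 h. The infected-to-uninfected ratio will stay near 1, within the scatter of the three replicates.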